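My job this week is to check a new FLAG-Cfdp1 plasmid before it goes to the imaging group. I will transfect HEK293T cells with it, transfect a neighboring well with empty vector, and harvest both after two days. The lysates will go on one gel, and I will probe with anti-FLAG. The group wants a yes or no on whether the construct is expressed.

Cfdp1 makes me pause, because its endogenous band is easy to misassign. Two antibodies against the protein can agree on a signal around 50 kDa, close to a His-tagged standard, that is probably off-target. The band that responds to knockdown in mouse cells is around 45 kDa, although that is known only from unquantified blots in a single line. If I had to identify the native protein, I would need a verified knockdown and antibodies against unrelated regions.

Here, though, I am detecting the tag, and I have empty-vector cells next door. Anything anti-FLAG binds in ordinary HEK293T lysate will appear in both lanes. A clear band confined to the plasmid lane reports expression of the construct. I am making no claim about the endogenous protein, so the usual check is enough.

First, I will transfect matched wells with equal amounts of DNA and lyse them together in buffer with protease inhibitors.

Second, I will measure protein concentration and run equal loads beside a ladder, adding a known FLAG-tagged lysate to show that detection works.

Third, I will stain the membrane for total protein after transfer, so I know that a blank control lane really contains sample.

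Fourth, I will block, probe with anti-FLAG and its secondary antibody, and image both lanes at the same exposure.

I should not worry if the product runs somewhat high. The acidic FLAG tag slows Cfdp1 by more than its added mass would suggest, and exact position is not what the group needs.

If only the positive control lights up, I will check the transfection and the plasmid. If that is blank too, I will fix the detection. If I see a clear band in the FLAG-Cfdp1 lane that the empty-vector lane lacks, I will report that the construct is expressed and hand it over.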